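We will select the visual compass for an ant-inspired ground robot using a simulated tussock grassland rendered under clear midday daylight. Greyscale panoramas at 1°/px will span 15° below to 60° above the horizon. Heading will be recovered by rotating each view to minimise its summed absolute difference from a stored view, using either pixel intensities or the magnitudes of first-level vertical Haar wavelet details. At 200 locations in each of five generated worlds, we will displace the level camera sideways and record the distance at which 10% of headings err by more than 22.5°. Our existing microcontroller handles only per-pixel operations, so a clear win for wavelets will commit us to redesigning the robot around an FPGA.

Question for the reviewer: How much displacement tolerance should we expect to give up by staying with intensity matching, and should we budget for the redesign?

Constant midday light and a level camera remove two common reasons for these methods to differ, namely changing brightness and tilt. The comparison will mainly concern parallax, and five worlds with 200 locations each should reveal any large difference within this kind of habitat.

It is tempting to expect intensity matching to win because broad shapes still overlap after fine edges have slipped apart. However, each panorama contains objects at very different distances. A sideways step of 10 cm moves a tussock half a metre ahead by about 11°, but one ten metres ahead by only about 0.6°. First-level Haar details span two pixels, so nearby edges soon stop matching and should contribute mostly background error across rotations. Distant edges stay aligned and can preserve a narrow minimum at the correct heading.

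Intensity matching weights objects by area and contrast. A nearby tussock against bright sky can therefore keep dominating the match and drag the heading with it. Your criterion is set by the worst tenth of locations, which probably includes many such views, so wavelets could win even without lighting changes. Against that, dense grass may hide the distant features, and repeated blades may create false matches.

Would such a win come from the wavelet features, though, or simply from losing the bright sky? Haar details turn smooth sky into values near zero, so your comparison changes both things at once. You can give intensities the same benefit by setting every pixel above a sky threshold to zero and leaving the rest alone. Dark tussocks then contrast much less with their background, which should weaken the pull of nearby silhouettes. Your microcontroller can already do that, because it treats each pixel separately.

Raw greyscale may well lose, but with its main handicap removed I would plan on giving up little or no tolerance. The actual distance depends on tussock spacing and has to come from the simulation.

Add intensities with the sky zeroed in both stored and current views, and make that the baseline for the hardware decision. Inspect a few masks to confirm that they spare bright ground and really reduce contrast at the skyline. Do not budget for the FPGA unless wavelets clearly beat that baseline across your five worlds.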